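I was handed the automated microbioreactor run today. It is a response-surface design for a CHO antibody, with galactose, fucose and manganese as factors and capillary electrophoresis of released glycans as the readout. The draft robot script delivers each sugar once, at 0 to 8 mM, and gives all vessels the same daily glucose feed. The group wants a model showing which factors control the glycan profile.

My concern is the factor ranges. Even the highest sugar setting is small beside cumulative glucose. The model could fit beautifully and give near-zero coefficients to sugars that would work as a large part of the feed. Automation won't fix that.

I'll redefine both factors as mass fractions of the daily sugar dose S. From day 4, the robot will deliver g × S galactose, u × S fucose and (1 − g − u) × S glucose, each divided by its stock concentration. First I'll range them separately in twofold steps, up to 0.83 and 0.67 respectively. Combinations will stay below about 0.85 in total. Manganese is a cofactor and can remain a bolus.

I need glucose-only controls, plus titer, viability, osmolality and glucose readings. Automatic glucose top-ups would distort my factors, so depletion should prompt a lower fraction.

Reports on replacement are inconsistent, and its apparent advantage could come from dose or timing. I'll reserve vessels for identical sugar schedules over full glucose to see whether the ratio matters here.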